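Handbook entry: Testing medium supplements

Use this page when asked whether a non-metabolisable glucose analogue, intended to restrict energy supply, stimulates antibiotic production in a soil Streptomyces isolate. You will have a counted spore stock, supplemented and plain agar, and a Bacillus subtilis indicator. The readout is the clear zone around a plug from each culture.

1. Seed about 10³ viable spores per plate. Heavy seeding can trigger antibiotics by itself, probably by exhausting nutrients, which leaves the supplement little to reveal.
2. Pour equal agar volumes, because volume sets each spore's food supply.
3. Run 10⁴ and 10⁵ spores alongside, and use a density where untreated cultures grow reliably but barely inhibit. This check matters because findings are limited, vary between labs and may not extend to supplements.
4. Analyse extracts by LC-MS before recording a negative, since matching zones can hide unequal production.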